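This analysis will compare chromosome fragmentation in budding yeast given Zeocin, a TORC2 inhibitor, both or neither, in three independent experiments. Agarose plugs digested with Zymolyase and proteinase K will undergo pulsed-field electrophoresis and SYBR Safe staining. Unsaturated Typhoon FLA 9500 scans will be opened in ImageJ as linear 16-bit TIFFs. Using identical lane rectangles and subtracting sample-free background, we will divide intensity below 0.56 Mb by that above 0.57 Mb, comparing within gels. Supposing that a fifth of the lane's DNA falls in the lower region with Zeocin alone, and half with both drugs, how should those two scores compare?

Let's start with what the scanner sees. SYBR Safe fluorescence is approximately proportional to DNA mass, so breaking a chromosome moves its signal down the lane without multiplying it. Our score is therefore the mass below the boundary divided by the mass above it.

Could ImageJ change that? It would matter if square-root-encoded scanner values were read as linear, but we have linear, unsaturated TIFFs. ImageJ sums the same pixels as the scanner's software, display contrast leaves those values alone, and any constant scale factor cancels in the ratio.

Now, what would we see with no fragmentation? Chromosomes I, VI, III and IX are already smaller than 0.56 Mb and make up roughly a tenth of the genome, so intact DNA should score around 0.1. Our untreated lane measures that floor, along with any contribution from mitochondrial DNA or residual RNA. Those small chromosomes are already included in the supposed fractions, so they don't alter the arithmetic. The narrow excluded strip lies near chromosomes VIII and V, but losing a few percent of the signal there would shift the scores only modestly.

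We should get about 0.2/0.8 = 0.25 for Zeocin alone and 0.5/0.5 = 1.0 for both drugs, so the combination scores about four times higher. That indicates more fragmentation, and we should report it as a fourfold rise in the score, corresponding to a 2.5-fold rise in the fraction of small DNA, rather than as a count of breaks.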